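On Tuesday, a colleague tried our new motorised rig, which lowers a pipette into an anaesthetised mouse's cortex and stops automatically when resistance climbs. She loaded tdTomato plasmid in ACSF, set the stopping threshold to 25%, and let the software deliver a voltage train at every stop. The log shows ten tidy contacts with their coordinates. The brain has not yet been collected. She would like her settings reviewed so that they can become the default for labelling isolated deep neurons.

The ACSF in the pipette is the detail that matters most. It seems appropriate for a tip that stays outside the cell, but in mouse cortex it can allow normal detection while producing no labelling. A motor does nothing to change that, and the log cannot reveal it. Sodium entering permeabilised cells may be responsible, although this explanation is untested.

She should revise the routine as follows.

1. Prepare internal solution containing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP at pH 7.3 and 290 mOsm. Mix in plasmid at 50–300 ng/µl and a fluorescent dye for spotting blockages, then filter it.
2. Have the rig insert a 4–12 MΩ pipette under about 150 mbar, reduce this to 15 mbar at search depth, and travel at 2 µm per second.
3. Lower the threshold to an 8–10% rise built up over successive steps. There is no need to reach 25%.
4. Vent the line without suction. A further climb suggests good contact, whereas a sharp drop should trigger tip clearing and a fresh search.
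5. Add a 1–2 minute recording pause, since an obstruction need not be a neuron. Probe quiet contacts with individual 2–5 ms pulses of 10–200 nA, and skip any that never fire.
6. Deliver 0.5–2 ms pulses at 50 Hz for about a second, beginning around −12 V.
7. Keep logged sites at least 200 µm apart and perfuse 4–7 days later.

Support for the solution change comes from a single laboratory, so she should match fluorescent cells to coordinates in two or three brains before saving these defaults. About one cell per six penetrations is a cautious expectation. Empty sections call for checking the solution and plasmid first, while clusters call for less voltage.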